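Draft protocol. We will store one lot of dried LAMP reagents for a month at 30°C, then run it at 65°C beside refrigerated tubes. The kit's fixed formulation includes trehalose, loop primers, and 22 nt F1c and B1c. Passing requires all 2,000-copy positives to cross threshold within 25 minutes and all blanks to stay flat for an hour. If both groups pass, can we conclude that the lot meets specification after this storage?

Comments. The kit contains self-pairing segments long enough to bind a separate strand. Such segments probably need fewer bases, and the extras may hinder the reaction. Indeed, LAMP stems reduced to 12-17 nt are often faster or cleaner, and these might be too.

However, the question is whether this formulation still meets fixed limits. The existence of a quicker design could not turn its pass into a failure. The conclusion would stand for this lot and these conditions, so proceed as drafted.

1. Assign tubes randomly to warm or cold storage.
2. Run both groups together, with replicate positives and blanks.
3. Score them against the stated limits and report the storage time and temperature.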